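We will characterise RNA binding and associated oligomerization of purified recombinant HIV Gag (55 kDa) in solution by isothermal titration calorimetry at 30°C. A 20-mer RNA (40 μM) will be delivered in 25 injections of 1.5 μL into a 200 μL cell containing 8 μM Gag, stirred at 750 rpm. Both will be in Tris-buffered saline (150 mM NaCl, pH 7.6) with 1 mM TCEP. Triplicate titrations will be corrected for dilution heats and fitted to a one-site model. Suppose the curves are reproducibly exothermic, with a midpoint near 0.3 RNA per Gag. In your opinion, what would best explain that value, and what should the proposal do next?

I'll start with the arithmetic. The cell holds 1.6 nmol of Gag and each injection adds 0.06 nmol of RNA, so the midpoint comes around injection eight, well within the titration. It corresponds to about three Gag molecules per RNA, or six to seven nucleotides each, which is a sensible nucleocapsid footprint.

Could concentration errors imitate that? Protein and RNA are quantified separately, so their errors don't cancel, and inactive or nucleic-acid-loaded Gag would lower the midpoint. But true 1:1 binding would require about 70% of the protein to be unavailable. That seems unlikely for a soluble preparation with a clean A260/A280 ratio, although a 20–30% error could blur three versus two or four.

Next I wonder about particles. The dilution blank has no Gag–RNA complexes, so any heat from their association survives subtraction. Nucleic acid can drive Gag assembly, but a short oligonucleotide, roughly 0.44 mg/mL protein and 150 mM salt make extensive assembly far from assured. To invalidate the midpoint, particles would have to sequester a large share of Gag that was not bound to RNA. Assembly of already bound Gag would mainly change the heat per injection. I therefore see no need to invoke particles to explain 0.3, though I would treat the fitted enthalpy and affinity as apparent values that include any Gag–Gag contacts.

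My best explanation is that about three Gag molecules bind each 20-mer, forming a small RNA-bound oligomer. The proposal should next measure that complex directly by analytical ultracentrifugation or SEC-MALS, at the titration's concentration and RNA ratio, alongside Gag alone. I would expect roughly 170 kDa, and light scattering on the unfractionated mixture would reveal anything much larger. Varying RNA length would test the footprint, and a capsid dimer-interface mutant would distinguish Gag–Gag association from simple side-by-side binding.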